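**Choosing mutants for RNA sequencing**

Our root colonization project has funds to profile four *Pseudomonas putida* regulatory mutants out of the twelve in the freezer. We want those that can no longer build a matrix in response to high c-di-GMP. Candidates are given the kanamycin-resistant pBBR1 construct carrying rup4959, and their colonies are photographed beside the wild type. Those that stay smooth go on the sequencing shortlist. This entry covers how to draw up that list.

The usual shortcut is to electroporate each candidate and judge a few colonies, but this risks spending the budget on broken plasmids. Electroporation has been reported to rearrange rup4959 pBBR1 constructs, while conjugation did not. Only one laboratory has described this, with no rate given, so step 6 checks our own material.

1. **Set up triparental matings.** Grow recipients overnight at 30°C, and the *E. coli* donor and pRK600 helper at 37°C, with their antibiotics. Include wild-type and empty-vector matings to provide reference textures.
2. **Combine about 0.75 mL of each culture.** Spin, rinse away the antibiotics, and take up in 50 µL LB. Leave overnight at 30°C on a 0.45 µm filter on plain LB agar, because transfer needs close contact.
3. **Select exconjugants.** Wash the cells into 10 mL M9 buffer and spread dilutions on LB with kanamycin (25 µg/mL) and nitrofurantoin (100 µg/mL). Nitrofurantoin removes *E. coli*, whereas chloramphenicol would spare the helper. Confirm that no parent grows alone. A kanamycin-resistant mutant needs a different plasmid marker.
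4. **Streak 50 or more per candidate on selective LB.** Some backgrounds split into types that a few picks would miss.
5. **Read under the stereomicroscope after 48 hours at 30°C.** Wrinkles appear late and may be faint. Note the proportions and save each type.
6. **Digest or sequence plasmid from smooth clones alongside the stock.** Resistance and colony PCR can both survive damage that destroys cyclase activity.
7. **Cure those clones.** Grow them without selection, find sensitive colonies, and verify loss by extraction, so that no old plasmid remains.
8. **Mate again and score another 50.** Continued smoothness implicates the chromosome. Wrinkling throughout suggests the first plasmid was defective.
9. **Complement before shortlisting.** Restored wrinkling ties the defect to the regulator, which is what justifies sequencing that mutant.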